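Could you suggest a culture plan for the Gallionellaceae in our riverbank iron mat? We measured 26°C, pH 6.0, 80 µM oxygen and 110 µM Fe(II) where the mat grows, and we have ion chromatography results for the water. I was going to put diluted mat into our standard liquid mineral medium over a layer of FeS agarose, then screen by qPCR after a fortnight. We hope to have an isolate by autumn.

Iron oxidizers settle with their own rust, and oxygen is almost absent at an FeS surface. Your tubes therefore need a landing place free of FeS. Cast plain agarose first, tilt the tube, and set the FeS along one side so that a shelf stays exposed. Replace your standard medium with liquid matching your measured major ions, and start under air. Before inoculating, test the shelf itself against your field oxygen and Fe(II), changing plug size or fill height if necessary. Support comes from only a few sites, so check your isolates against the riverbank community.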